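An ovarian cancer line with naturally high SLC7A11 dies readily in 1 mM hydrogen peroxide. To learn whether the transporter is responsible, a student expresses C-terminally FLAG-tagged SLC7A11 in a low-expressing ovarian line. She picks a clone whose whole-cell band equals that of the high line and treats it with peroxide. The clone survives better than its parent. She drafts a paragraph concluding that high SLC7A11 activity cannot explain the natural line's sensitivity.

Question 1. Has she actually tested high activity?

Probably not. Band for band, engineered cells tend to import less cystine than natural expressers. The suspected reason is that added SLC7A11 must compete for SLC3A2 to get to the plasma membrane, while lysates include protein that never arrives. Around fivefold uptake can protect against this peroxide dose, whereas nearly tenfold can increase death, so undershooting could invert her answer.

Question 2. How should she choose a clone?

She should screen several, including ones with much stronger bands, beside the parent and the high line. Using unstressed cells, a linear-range [14C]cystine incubation and an erastin control, she calculates fold uptake as (sample counts minus background) per cell divided by (parental counts minus background) per cell. She then repeats the challenge with the clone whose uptake equals the high line's.

Question 3. Could she simply aim for twice the band intensity?

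No. The shortfall has been seen in few lines, its size is unsettled, and her tag or cell background could affect it. Only measuring transport tells her how much extra protein she needs.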